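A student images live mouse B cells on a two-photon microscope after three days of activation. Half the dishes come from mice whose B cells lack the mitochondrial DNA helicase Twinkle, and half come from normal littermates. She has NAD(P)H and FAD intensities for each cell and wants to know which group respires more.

**What should she do first?**
Equilibrate resting and activated cells of both genotypes for 45–60 minutes with and without glucose. Image, add oligomycin (titrated around 10 µM), and follow NAD(P)H to plateau. Respiring cells brighten, while deficient cells barely change.

**Why not simply compare FAD/(NAD(P)H+FAD)?**
Acute inhibition lowers this ratio, but chronically defective cells can keep near-resting NAD(P)H after activation, scoring higher despite respiring less.

**What would a high ratio with a flat response mean?**
It would suggest impaired respiration. Findings differ between laboratories, so she should confirm by measuring oxygen consumption.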